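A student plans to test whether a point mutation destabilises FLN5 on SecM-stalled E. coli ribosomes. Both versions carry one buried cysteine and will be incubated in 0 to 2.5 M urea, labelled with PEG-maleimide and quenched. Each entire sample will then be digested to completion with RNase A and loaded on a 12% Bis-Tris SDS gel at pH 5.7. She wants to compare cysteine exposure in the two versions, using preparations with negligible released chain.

**Question 1. Should she expect a given species to change position across the urea series?**

No. Position does change when these complexes are loaded with their tRNA still attached, because peptidyl-tRNA runs faster after incubation at intermediate urea concentrations. Such gels need a digested comparison and boxes that follow the bands. Her samples, however, are completely digested before loading. With the tRNA gone, the unlabelled chains will form one level row and the PEGylated chains another above it. She can read the gel in the usual way.

**Question 2. How should she turn the image into a comparison of folding?**

She should include a digested sample without PEG-maleimide to locate the full-length, unlabelled chain, and take an exposure in which no band is saturated. Next, she draws a box around each of the two species and copies those boxes horizontally across the lanes. After subtracting local background, she divides the PEGylated signal by the sum of the PEGylated and unlabelled signals. She then plots this fraction against urea for both versions.

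Labelling is quenched before the chains are freed, so the fraction records their state on the ribosome. Her whole series also lies below the limit of about 3 M used to avoid ribosome dissociation, so she can include every point. With matched labelling conditions, a rise in labelling at lower urea indicates that the mutant is less stable.

**Question 3. What would a band below the full-length, unlabelled chain mean?**

It would point to proteolysis or truncation. A change in the tRNA cannot explain a fast band once the tRNA has been removed. She should look for the same band in the starting material, digested in the same way, to learn whether it predates the urea incubation. If shortened chains are substantial, she should make a fresh preparation with protease inhibitors. Otherwise, she should go ahead with level boxes and compare the curves.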